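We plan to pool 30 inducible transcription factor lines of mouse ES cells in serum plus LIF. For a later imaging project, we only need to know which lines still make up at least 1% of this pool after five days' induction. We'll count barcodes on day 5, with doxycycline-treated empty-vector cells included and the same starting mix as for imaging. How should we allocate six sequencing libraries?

Uneven pooling is the usual worry, but your imaging project will use the same starting mix.

You also have one late readout, which misleads when the wanted signal disappears beforehand. Potent factors change expression within 12–24 hours in this medium, and their cells then dwindle through slower division and death. A search for differentiation drivers therefore needs a 24-hour harvest, since even three days loses strong hits.

Your lines may well dwindle too, but what remains on day 5 is exactly what you want to measure. Spend all six libraries on independently induced day 5 cultures, and choose the lines that consistently reach 1%.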